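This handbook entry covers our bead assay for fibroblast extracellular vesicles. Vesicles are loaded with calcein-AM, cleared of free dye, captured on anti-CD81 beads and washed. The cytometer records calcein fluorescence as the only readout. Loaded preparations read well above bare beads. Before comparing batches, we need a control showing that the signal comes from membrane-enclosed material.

Most people would first lyse an aliquot with detergent, and that is the right choice here. Detergent can mislead when an assay captures one surface protein and detects another. Tween-20 can raise that signal, probably by creating more pieces bearing both, so about 20 minutes of sonication is the better-supported control there. Calcein, however, is soluble cargo that escapes from opened vesicles.

1. Split one loaded preparation into equal aliquots, so that input and labeling match.
2. Capture both on beads before treatment, so that detergent cannot alter the initial binding.
3. Add Triton X-100 to 0.1% in one tube and the same volume of buffer to the other. Leave both for 15 minutes to allow dye release.
4. Wash both identically to remove the escaped dye. Any membrane left on the beads cannot enclose it.
5. Read them alongside a vesicle-free dye control, which defines the blank.
6. Calculate (treated − blank)/(untreated − blank). A value near zero supports membrane enclosure, while a high value calls for checking permeabilization and washing.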